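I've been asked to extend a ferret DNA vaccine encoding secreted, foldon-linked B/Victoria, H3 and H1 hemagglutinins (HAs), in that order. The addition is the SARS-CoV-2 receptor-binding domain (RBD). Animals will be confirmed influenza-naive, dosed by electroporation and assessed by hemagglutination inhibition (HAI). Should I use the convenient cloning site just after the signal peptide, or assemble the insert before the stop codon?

Prior immunity is the usual ferret worry, but screening covers that.

What catches my eye is that one option changes which domain begins the protein. Occupying a previously free terminus can impair a domain, possibly by hindering folding, however flexible the connection.

The convenient site would do this to B HA. In mice given mRNA, that arrangement reduces B titers and can pull H3 down too, foldons notwithstanding. I can only suspect the same with DNA in ferrets, but I might spend expensive animals and wrongly decide that four antigens are too many.

I'll keep B HA directly after the signal peptide and append RBD at the C-terminus, through a foldon and long glycine-rich linker. After confirming full-length secretion, I'll compare HAI against all three strains with the original plasmid. An RBD-first group, if affordable, would show whether the penalty applies here. Should even the appended version lose potency, I'll encode RBD separately.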